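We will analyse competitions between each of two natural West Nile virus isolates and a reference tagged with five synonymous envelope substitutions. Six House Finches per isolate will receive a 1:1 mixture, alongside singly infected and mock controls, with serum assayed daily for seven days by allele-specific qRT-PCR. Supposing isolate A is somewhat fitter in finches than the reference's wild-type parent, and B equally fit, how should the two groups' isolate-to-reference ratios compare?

The reference carries five synonymous changes, and silent substitutions can alter RNA structure or codon usage enough to carry a small cost in birds. However, both isolates compete against the same reference, so any such cost would raise both groups' ratios by about the same factor and cancel when we compare them. It would matter for a claim about either isolate against the untagged parent, but it will not change the comparison of A with B.

We therefore expect the isolate-to-reference ratio to be higher in the A group than in the B group, with the gap widening over the first few days as viraemia builds. B should stay near its starting ratio, or drift somewhat if the tag has an effect, while A climbs above it.

We will express each bird's log ratio relative to its inoculum and compare the groups using birds as the replicates. Samples taken as virus clears will be noisier, and with six birds per group a modest advantage may not reach significance. Single infections will confirm allele specificity, and mocks should be negative.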